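Occupancy surveys are meant to establish which plots an animal inhabits. Observers record calls, droppings and food piles, occasionally mistaking old traces for new or placing an outside call within the plot. If every record is believed, repeated visits make the species seem more widespread than it is.

Gene screens in malaria parasites can overcount too. Disruption sometimes fails for technical reasons, so treating each failure as proof of necessity mislabels dispensable genes. Both methods give numerous true negatives a chance to look positive.

**Exercise**

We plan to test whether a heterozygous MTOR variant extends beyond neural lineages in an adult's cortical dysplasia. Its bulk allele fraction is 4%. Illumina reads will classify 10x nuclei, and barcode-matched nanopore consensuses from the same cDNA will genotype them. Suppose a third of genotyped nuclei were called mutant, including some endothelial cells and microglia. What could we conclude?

**Solution**

Every positive is being believed although most cases should be negative, so accumulated errors could exceed real detections. Noncarrier nuclei match the vacant plots and dispensable genes. Spurious molecules, for which chimeras and tag errors are plausible but untested explanations, match the misleading traces and failed disruptions. Only about 4–8% should be called mutant. A third would suggest artifacts, and could falsely extend the variant into vessels and immune cells.

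No lineage conclusion follows until we build a strict set, requiring each barcode and unique molecular identifier pair to be present in the Illumina reads for MTOR. Decide carrier types from that set, treating poorly sampled ones as unresolved. Use permissive calls only for expression comparisons inside carrier types. If the excess persists, tighten read and molecule support thresholds. Microglia are not an agreed negative control, however, so check DNA, ideally in single nuclei, before filtering away any that survive strict calling.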